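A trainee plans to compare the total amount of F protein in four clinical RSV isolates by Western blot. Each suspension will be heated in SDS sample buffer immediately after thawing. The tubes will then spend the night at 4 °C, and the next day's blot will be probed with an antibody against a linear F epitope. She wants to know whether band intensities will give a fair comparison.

**What would most people do with these tubes?** They would refrigerate them overnight and run the gel in the morning.

**When does refrigeration spoil an RSV measurement?** It does so when intact, cold-sensitive virus waits a day in suspension. Essentially all infectivity and over half of the prefusion signal are lost, though total F remains. Such virus belongs at 20 °C.

**Does that apply here?** No. These samples are already denatured, and the readout needs neither infectivity nor folded F. She should refrigerate them and compare the bands as planned.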